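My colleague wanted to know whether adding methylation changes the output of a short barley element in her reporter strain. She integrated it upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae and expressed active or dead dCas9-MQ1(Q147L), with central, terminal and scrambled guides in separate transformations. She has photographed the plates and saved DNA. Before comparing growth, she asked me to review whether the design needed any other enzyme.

The design is sound as it stands. A methyltransferase can miss a response when the host has methylated the reporter first, as may happen in agroinfiltrated Nicotiana benthamiana, and that calls for a demethylase. Her host is S. cerevisiae, which has no DNA methylation of its own, so there is nothing to remove.

She should go ahead and compare targeting with scrambled guides across at least eight colonies, using dead MQ1 to expose binding effects. Bisulfite sequencing and reversal by methylation inhibitors provide the usual confirmation. Her conclusion will apply to yeast, which lacks plant regulators.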